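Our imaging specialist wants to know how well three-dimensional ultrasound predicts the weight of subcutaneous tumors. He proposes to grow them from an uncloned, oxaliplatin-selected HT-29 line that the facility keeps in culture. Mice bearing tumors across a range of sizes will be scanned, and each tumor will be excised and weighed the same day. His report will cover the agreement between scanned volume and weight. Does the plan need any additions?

The choice of cells calls for no extra work. Their history would matter if he meant to say something about the cells that oxaliplatin enriched, such as how quickly they grow or where they spread. Lines selected without cloning can carry many cells genetically similar to the parent, and these can account for almost all of a tumor even when the culture keeps its trait. Claims of that kind require comparing the populations injected with those present in each lesion.

His report, however, concerns two physical measurements of the same lump. Whichever cells built it, the scan estimates its volume and the balance gives its weight. Learning their ancestry would not alter the agreement between the two.

The usual precautions for a measurement comparison are enough. He should outline the scans without knowing the weights, trim and blot the tumors consistently, and state the density used to convert volume to mass. Plotting the differences against the means will show any bias that changes with size. He should proceed with the available line, without tracking its subpopulations.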